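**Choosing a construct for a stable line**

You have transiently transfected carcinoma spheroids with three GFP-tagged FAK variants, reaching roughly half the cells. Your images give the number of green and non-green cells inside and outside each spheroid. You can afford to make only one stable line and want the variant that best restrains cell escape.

Rank the variants against separate GFP-only spheroids of matching size and transfection efficiency. Calculate detached cells divided by cells counted for the whole population, green cells and non-green cells, then subtract each corresponding control fraction. Choose on the whole-population difference across independent transfections, and check which cells carry it.

Avoid ranking by green-to-non-green ratios. A variant that drives its neighbors out can look protective while increasing escape. Evidence for such neighbor effects is limited, so test any you suspect by mixing labeled, never-transfected cells into variant and control spheroids.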